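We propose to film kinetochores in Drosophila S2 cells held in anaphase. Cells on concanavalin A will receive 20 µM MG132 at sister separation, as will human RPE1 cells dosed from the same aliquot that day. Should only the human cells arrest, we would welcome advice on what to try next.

Most reviewers would blame spoiled drug, but arrested RPE1 cells would vouch for the aliquot. My concern is that two systems get the same time to respond, so the slower may look incapable. Slices of aged rat brain likewise seem poor at weakening their synapses when tested a few hours after cutting, yet largely catch up with younger tissue later.

Here the S2 cells would lose their cyclin B before inhibition took hold, and you might abandon a usable drug. Since exit won't wait, the dose must come earlier.

MG132 needs roughly 30–60 minutes in S2 cells, probably because uptake is slow. Mark many metaphase cells, add 20 µM without waiting, and revisit them every five minutes. Keep those entering anaphase 30–60 minutes later, expecting earlier ones to exit and later ones to stall in metaphase. That window rests on few cells, so confirm it in your first session.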